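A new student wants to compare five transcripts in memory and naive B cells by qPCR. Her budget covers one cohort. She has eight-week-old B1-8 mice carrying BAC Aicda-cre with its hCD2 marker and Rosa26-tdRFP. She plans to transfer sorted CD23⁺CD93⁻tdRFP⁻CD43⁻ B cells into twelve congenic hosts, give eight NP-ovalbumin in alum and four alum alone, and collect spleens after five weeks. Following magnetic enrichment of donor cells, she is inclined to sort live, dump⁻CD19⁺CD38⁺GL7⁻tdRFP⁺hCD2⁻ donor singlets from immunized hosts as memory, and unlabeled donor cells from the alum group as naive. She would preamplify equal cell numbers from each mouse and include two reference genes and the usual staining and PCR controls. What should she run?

The main question about identity is whether tdRFP marks cells that responded to this immunization. Aicda-cre records any earlier activation, but sorting tdRFP-negative mature cells before transfer removes most of that history, and the alum hosts will show how much labeling arises without antigen. The CD38, GL7 and hCD2 gates exclude continuing germinal center cells and current Aicda expression. Memory cells that never switched on the reporter will be missed, which narrows the conclusion without undermining it. Rejection of cells bearing foreign markers is possible, though it would chiefly reduce recovery.

Cell numbers are less certain. Only the lambda-bearing minority of B1-8 cells binds NP well, and only a fraction of transferred cells settles in the spleen. A much larger transfer would not return proportionally more memory, because antigen and T cell help cap the response, while a very small one could leave too few naive cells after five weeks of attrition. With an ordinary transfer, hundreds to a few thousand memory cells per spleen seems plausible, though that is a rough expectation. Magnetic enrichment and preamplification suit that scale, and seven assays can all be run from one small sample.

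Waiting much less would favor recently activated cells, whereas waiting much longer would thin the naive population, so five weeks is a sensible compromise. The naive cells will mostly have other specificities, but they share the donor genotype, transfer and adjuvant exposure, and resting follicular cells are a reasonable baseline. Unequal RNA content or amplification could distort small differences, a risk already addressed by equal cell inputs, two reference genes and the PCR controls.

She should run the experiment as planned, treating each host as one replicate and describing the result as a comparison of Aicda-marked memory cells with naive donor cells.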